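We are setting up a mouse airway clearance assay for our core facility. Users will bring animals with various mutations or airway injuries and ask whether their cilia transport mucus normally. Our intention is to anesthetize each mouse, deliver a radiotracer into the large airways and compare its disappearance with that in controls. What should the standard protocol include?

Above all, specify that tracer goes in immediately after euthanasia, with the body maintained at 37°C. Cilia continue working then, and animals without functional cilia clear virtually nothing. Under anesthesia, expired air can bring an immotile mutant to approximately 80% of control clearance. The two mechanisms are not additive, so there is no constant airflow value to remove.

Have operators use a ketamine/xylazine overdose, confirm death and keep the interval to delivery short and uniform. With the mouse horizontal and its airways intact, they should position alignment markers and slowly place about 150 nL of technetium-99m sulfur colloid (10 µCi) by the bifurcation. Imaging should start within 30 seconds, last 15 minutes and omit the stomach. Give users the initial clearance slope as a percentage of that in euthanized controls, choosing the fitting window from control curves.

Agreement between laboratories is incomplete, so validate the assay before offering it. Euthanized controls should approach your live rate, often around 10% per minute, and known immotile mice should barely clear. Tell users that applicability to distal airways remains unestablished.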